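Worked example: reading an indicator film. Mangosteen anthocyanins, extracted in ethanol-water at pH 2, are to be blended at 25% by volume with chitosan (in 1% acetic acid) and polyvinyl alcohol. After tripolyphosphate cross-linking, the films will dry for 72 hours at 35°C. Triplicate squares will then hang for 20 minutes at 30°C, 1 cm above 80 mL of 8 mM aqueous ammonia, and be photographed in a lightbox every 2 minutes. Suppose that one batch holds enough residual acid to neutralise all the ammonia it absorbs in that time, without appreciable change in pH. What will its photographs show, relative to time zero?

Your film's colour follows the pH around its anthocyanins, so start with what reaches it. The bath holds 0.64 mmol of ammonia and gives, roughly, 150 to 200 ppm in the air above it at equilibrium. A 20 mg square with an illustrative 0.5 mmol of acid per gram could neutralise only 10 µmol. The bath therefore will not run out. The acid eventually could, but your premise puts that beyond 20 minutes, so absorbed ammonia simply becomes colourless ammonium.

Water vapour is the other possible influence. At about 40,000 ppm it outnumbers ammonia some 200-fold, and the film might gain roughly 5 to 20% in mass. That could alter gloss or slightly shift pigment hydration. To mimic an ammonia response, however, it would need an effect comparable to a pH rise of a unit or more, which is unlikely in a buffered film that already holds bound water. Thermal fading should also be negligible in 20 minutes at 30°C after 72 hours at 35°C.

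The photographs should show essentially the time-zero colour throughout, with at most a slight drift in brightness or saturation and no progression towards blue, green or yellow-brown. That batch would give a false negative despite absorbing ammonia.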